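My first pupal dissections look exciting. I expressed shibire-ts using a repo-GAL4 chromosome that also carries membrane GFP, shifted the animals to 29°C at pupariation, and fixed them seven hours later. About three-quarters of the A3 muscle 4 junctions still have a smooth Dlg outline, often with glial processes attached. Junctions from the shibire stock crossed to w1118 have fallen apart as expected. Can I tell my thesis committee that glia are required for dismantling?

You cannot say that yet, because the driver chromosome might produce that much arrest without shibire. Some repo-GAL4 stocks leave half or more of these junctions standing, and your comparison animals lack that chromosome. The attached glia do not settle it, since processes also persist when the driver alone causes arrest.

Cross your exact GFP-marked stock to w1118 this week, and repeat both existing crosses beside it. Keep all three at 18°C, warm the white prepupae together, and score them blind at seven hours. Your effect is the arrested fraction with driver and shibire, less whichever control fraction is higher. Treat the pupa as the sampling unit when estimating uncertainty.

Do not borrow a baseline, as few stocks have been characterized. If yours is near zero, your reading is supported. If it approaches three-quarters, you have no clear shibire effect and should backcross or try another driver. Outcrossing Gliotactin-GAL4 now will tell you whether it is usable. For the moment, tell the committee that you see arrest and are testing its source.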